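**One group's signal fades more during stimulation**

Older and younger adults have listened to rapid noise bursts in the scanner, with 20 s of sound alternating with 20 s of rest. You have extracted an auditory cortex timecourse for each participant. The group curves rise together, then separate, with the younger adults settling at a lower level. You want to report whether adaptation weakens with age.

**Possible cause.** The response to each burst ends in an undershoot, which is subtracted from the responses that follow. Little has built up at the first peak, but much has by the plateau. Older adults could thus stay higher simply because their undershoots are smaller. Neither subtracting nor dividing by the early response removes this effect.

**What to do.** The essential check is whether the age gap survives when post-block dips are comparable.

1. Rescale to percent change from the mean of −4 to 0 s. Verify that the previous block's dip has ended by then.
2. For each person, average 4–6 s (transient), 12–20 s (sustained), and 26–30 s (offset), all timed from onset. Confirm these windows with both ages pooled. Avoid using 8–12 s as the early window, since it can already include undershoot.
3. Test for age differences in each window and in sustained minus transient.
4. If offsets may differ, retest the sustained response in subgroups matched on offset. Supplement this with sustained ~ group + transient + offset.
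5. Simulate an event of +1 for one second and −0.20 for three seconds. Convolve it with a single-gamma filter peaking at 5 s, then with your burst train. Include no adaptation, vary only the negative amplitude to approximate each group's offset, and look for the plateau gap. Read this qualitatively, as other parameters could fit too.

**Reading the outcome.** Unequal transients suggest that responsiveness or gain contributes. Equal transients with a shallower dip in the higher group mean that undershoot could explain the gap. If the gap persists and confidence intervals show comparable transients and offsets, altered adaptation is more believable. Both mechanisms may operate.

**Cautions.** Supporting evidence is thin, and unequal undershoots do not always yield unequal plateaus. Adjustment can erase real effects that share a cause with the undershoot. Dips may be vascular or neural, so they do not prove inhibition, and a positive offset needs another explanation.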